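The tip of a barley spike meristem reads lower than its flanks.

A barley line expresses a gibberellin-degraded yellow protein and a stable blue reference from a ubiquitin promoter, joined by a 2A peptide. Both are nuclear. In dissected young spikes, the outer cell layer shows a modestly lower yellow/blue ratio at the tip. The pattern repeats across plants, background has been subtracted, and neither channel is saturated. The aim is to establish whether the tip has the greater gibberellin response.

Find out whether the dip persists when the hormone cannot degrade the yellow protein. A 2A linker equalizes production, but fluorescence ratios can still vary with position. In Arabidopsis inflorescence meristems, degron-free VENUS-2A-TagBFP driven by pRPS5a reads low at the center, so sensors of that design can overstate stem-cell signaling. The cause is unknown, and the evidence covers only that design and tissue. Barley needs its own baseline.

1. Make a nondegradable control with the sensor's promoter, fluorophores, linker and localization. An insensitive degron is the closest match, but build a degron-free version too in case of silencing. Verify meristem expression in the generation you will image.

2. Image sensor and control identically. Calculate R = yellow/blue per nucleus in one layer, and align spikes by tip and primordium position.

3. Divide each control's ratios by its flank median. Average across plants in bins fine enough to resolve the tip, giving B(x). Display it beside the sensor map. Regions where it is flat need no correction.

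4. Calculate R′ = R/B(x), and map signaling as C − R′, with one constant C above all ratios. This unvalidated correction assumes the same multiplicative bias in both lines.

5. Calculate each plant's tip/flank ratio from uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines. Claim stronger tip signaling only if the confidence interval lies convincingly below one.

6. Confirm that gibberellin lowers the sensor ratio and leaves the control unchanged. Seek independent support, such as a FRET measurement of hormone concentration, bearing in mind that degradation also depends on receptors. A real response can overlap a baseline dip.

If no control is available, record the lower ratio without assigning it a cause.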